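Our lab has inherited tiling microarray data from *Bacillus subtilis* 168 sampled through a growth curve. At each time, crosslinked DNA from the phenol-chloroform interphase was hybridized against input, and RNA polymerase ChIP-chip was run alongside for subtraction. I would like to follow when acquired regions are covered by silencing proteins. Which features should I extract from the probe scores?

Arrays read out the same extraction as sequencing does, and Rok-bound DNA can be depleted from that interphase. Extracting only bright regions could therefore miss the domains you want.

At each time, find sustained runs of high scores, then invert the scores and repeat with a newly calculated threshold. Track the two sets separately. Accept a trough only if it is weakly transcribed and already shows in the interphase-to-input ratio, because subtracting polymerase can create artificial ones. Look at known Rok targets to establish their sign under your protocol.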